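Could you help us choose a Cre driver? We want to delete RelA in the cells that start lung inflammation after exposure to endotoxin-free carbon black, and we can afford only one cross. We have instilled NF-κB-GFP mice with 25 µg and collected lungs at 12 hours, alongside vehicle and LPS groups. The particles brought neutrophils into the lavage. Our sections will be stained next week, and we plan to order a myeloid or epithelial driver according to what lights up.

Base the order on qPCR of purified cells. After such a mild stimulus, anti-GFP staining can be blank throughout an inflamed lung, probably because it is too insensitive. Bright LPS sections would validate only the detection of strong activation, so you could reject the very lineage you need.

1. Expose wild-type mice to carbon, vehicle or LPS, with at least four independent preparations per group and time. Start at 12 hours, confirm the peak in whole lung, and add macrophages at 3 and 6 hours.
2. Sort lavage macrophages away from neutrophils. Recover CD45-negative cells from dispase digests, remove fibroblasts, and verify type II purity with pro-surfactant protein C.
3. Assay Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz, normalised to Actb and Hprt.
4. Choose the lineage in which several genes rise reproducibly over its own vehicle control, whatever the slides show.

Type II cells are the likelier candidate with clean carbon. Before breeding, check NF-κB DNA binding in the responsive fraction, since transcripts only suggest that pathway. The knockout will then test whether those cells initiate recruitment through RelA.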